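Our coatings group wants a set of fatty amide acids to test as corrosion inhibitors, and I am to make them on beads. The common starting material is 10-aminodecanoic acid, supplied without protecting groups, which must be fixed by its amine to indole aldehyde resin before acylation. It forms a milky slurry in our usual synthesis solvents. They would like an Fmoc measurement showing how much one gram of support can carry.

A quick attempt would understate what this support can hold. Even after getting the powder dissolved in acetic acid/methanol, I could forfeit about two thirds of the attainable loading by choosing trimethyl orthoformate over 3 Å sieves. The explanation is unsettled and the margin uncertain, so I will try a portion with each.

My main tube will contain 150 mg of resin, a full 5 g of beaded sieves and 5 mL of anhydrous methanol. Adding 20 equivalents of substrate dissolved in 7.5 mL of glacial acetic acid makes the solvent 3:2. I will allow 18 hours of horizontal shaking at 37 °C, then transfer resin and liquid, leaving the sieves behind. Only then does NaBH3CN go in, at 30 equivalents in 2.5 mL of dry methanol, for 18 hours at room temperature. Hydrogen and possible HCN make a vented tube in the hood essential.

Sieve dust would inflate my sample weight, so I must wash it out before Fmoc protection. My reported mmol/g will be A301 × volume in mL × dilution / (7.8 × dry mg), using a 1 cm path.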